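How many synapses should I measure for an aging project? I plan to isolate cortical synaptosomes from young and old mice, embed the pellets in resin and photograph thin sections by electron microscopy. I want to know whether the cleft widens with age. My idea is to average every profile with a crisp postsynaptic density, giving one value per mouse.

Set your counts by type of terminal. Some retain a sealed postsynaptic compartment, while others carry just an open patch of membrane. In cryo-electron tomograms of one type of adult rat hippocampal preparation, open clefts are about 30% wider than those of intact cultured synapses, whereas sealed ones are close to the cultures. The densities have similar widths regardless, so a crisp one does not vouch for the spacing.

Whether resin-embedded mouse cortex behaves likewise needs checking. If it does, a larger share of open terminals from old mice would look like widening with age.

Classify first, following doubtful membranes through adjacent sections. Using the same membrane landmarks throughout, measure roughly ten per class per preparation, ideally with three preparations at each age. A recurring excess of several nanometers means the open widths should not be called native. Even if the classes match, that word requires a comparison with intact tissue processed alike. Do not rescale by the rat percentage.

Test age within each class, and use the variation between these pilot mice to choose your final animal numbers.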